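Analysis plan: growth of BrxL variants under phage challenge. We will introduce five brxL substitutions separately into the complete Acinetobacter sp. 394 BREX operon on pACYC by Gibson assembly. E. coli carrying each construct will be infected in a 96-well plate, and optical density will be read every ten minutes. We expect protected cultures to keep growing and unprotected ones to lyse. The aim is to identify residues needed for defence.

Assemblies will be transformed directly into ER2683, which maintains the active system. In DH10B, essentially every clone can carry unintended inactivating mutations, and a growth curve cannot distinguish their effect from that of our substitution. Choosing this host is our best bet, although assembly quality could also explain the difference between strains. We will sequence entire plasmids from several colonies per variant, since damage can lie far from the edit, and store verified clones in ER2683. Lysis will be attributed to a substitution only when it is the plasmid's sole change.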